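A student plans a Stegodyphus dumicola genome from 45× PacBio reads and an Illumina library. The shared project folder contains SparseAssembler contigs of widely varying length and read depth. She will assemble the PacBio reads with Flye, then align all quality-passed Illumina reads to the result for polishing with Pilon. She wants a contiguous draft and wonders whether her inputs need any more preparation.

1. When do short-read contigs need sorting out first?

They do when DBG2OLC uses them as anchors to overlap this spider's long reads at about 9× coverage. There, filtering by depth and length makes the assembly longer and more contiguous.

2. Does that apply to her?

No. Flye overlaps the long reads directly, and Pilon works from aligned reads. The SparseAssembler contigs enter neither step, so they cannot affect her draft.

3. What should she do?

She should run Flye as planned and polish with all the quality-passed Illumina reads.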